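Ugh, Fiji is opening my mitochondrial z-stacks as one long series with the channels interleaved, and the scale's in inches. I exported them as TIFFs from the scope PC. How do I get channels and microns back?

The export probably dropped the metadata, so the quickest fix is to open the original microscope file (such as CZI, LIF or ND2) with Plugins > Bio-Formats > Bio-Formats Importer, choosing Hyperstack. Channels and microns should both come back.

If you only have the TIFFs, rebuild them by hand:

1. Choose Image > Hyperstacks > Stack to Hyperstack and use order xyczt, which suits interleaved channels. Enter your channels, slices and one frame. For example, 60 images with two channels means 30 slices.

2. Scroll through z and check that each channel shows the same label throughout. If labels alternate, recheck the channel count and order.

3. Open Image > Properties, set the unit to micron, and enter the pixel width, pixel height and z step (voxel depth) from the acquisition software. Don't convert the inches, which usually reflect a meaningless print resolution. Pixel size is also field width divided by the number of pixels across.

4. Save a new TIFF from Fiji to keep the layout and calibration.

For a whole folder, capture these steps with Plugins > Macros > Record and run them through Process > Batch > Macro, grouping files with the same dimensions, zoom and z step. If the TIFFs are RGB, fetch the originals before measuring intensities, because the export may have rescaled them.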